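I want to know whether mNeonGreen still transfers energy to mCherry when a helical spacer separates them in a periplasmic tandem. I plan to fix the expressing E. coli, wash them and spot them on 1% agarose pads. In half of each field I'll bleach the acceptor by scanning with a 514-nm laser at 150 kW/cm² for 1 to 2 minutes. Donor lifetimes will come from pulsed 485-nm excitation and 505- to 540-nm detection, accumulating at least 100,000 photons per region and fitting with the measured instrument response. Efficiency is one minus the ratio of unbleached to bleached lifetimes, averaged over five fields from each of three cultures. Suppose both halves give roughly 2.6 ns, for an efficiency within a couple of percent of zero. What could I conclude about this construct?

Your calculation needs the bleached half to contain intact donors without acceptors. However, 514 nm lies close to mNeonGreen's absorption peak at 506 nm and far from mCherry's at 587 nm, so the donor absorbs it several times more strongly. Scanning at 150 kW/cm² for minutes should destroy most of the donor.

Losing donors would not by itself change their lifetime, but here the remaining light could come largely from photoaltered donors, autofluorescence and tandems that escaped bleaching altogether. Accumulating 100,000 photons would give a precise fit to that mixture. A real efficiency of 15% corresponds to only about 0.45 ns, which such a compromised reference could easily hide.

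Unquenched mNeonGreen has a lifetime of roughly 3.0 to 3.1 ns, so 2.6 ns is compatible with about 15% transfer. Fixation and the local environment can also shorten lifetimes by tenths of a nanosecond, however, so that comparison cannot establish FRET.

You could not conclude that the spacer abolishes transfer, because the bleached half is probably an invalid reference. Compare the unbleached tandem with identically fixed periplasmic mNeonGreen alone, or bleach at about 594 nm. Confirm that red fluorescence disappears and that donor-only cells retain their brightness and lifetime under the same exposure.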